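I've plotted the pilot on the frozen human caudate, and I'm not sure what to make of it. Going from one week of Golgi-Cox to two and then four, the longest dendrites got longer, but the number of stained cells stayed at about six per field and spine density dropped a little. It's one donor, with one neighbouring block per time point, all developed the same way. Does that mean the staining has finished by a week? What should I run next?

Not necessarily. Cell counts level off while dendrites carry on filling, so a steady six per field is a poor guide to completion. If the tissue was frozen unfixed and stained at room temperature or above, I'd test cold impregnation next. Thawed brain digests itself quickly when warm, probably before the stain penetrates, and extra weeks cannot recover lost cells or spines. With one block per time point, though, the differences could simply be variation between blocks.

The small drop in spine density could be noise, or could arise because longer filling adds sparser distal stretches to your average. Tissue decay may contribute. Less likely, prolonged impregnation is thickening the shafts and hiding spines.

Before staining more, go back to the existing slides with the labels covered:

- Recount about ten medium spiny neurons per block in a fixed window, such as 50 to 100 µm from the soma. If the drop disappears, it was probably sampling.
- Measure shaft width and look for precipitate. If both increase by four weeks, favour a shorter time at that temperature.
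- Score the fraction of dendrites that taper to a natural tip, leaving out those cut at the section surface. This measures completeness better than the longest dendrite does.

Then compare an ice-water bath (or, second best, 4 °C) with room temperature at 15 and 30 days in three donors, with duplicate blocks if tissue allows. Cold can give many more cells and spines in cerebellum, but the gain in caudate is uncertain. Add a six week block if tips were still incomplete at 30 days. Thaw just enough to trim blocks to 3 mm and keep them dark in at least 20 volumes of solution, prechilled for the cold blocks, with a change after the first day and then weekly. Shuffle block positions across conditions, because the caudate isn't uniform, and stagger the starts so everything is developed together. Cut at 150 to 200 µm and sample at a similar depth from the block surface.

Choose the temperature giving more well filled cells, then the shortest time at which spines and complete tips level off. Cold slows filling, so expect about 30 days and somewhat shorter visible dendrites. If length and spines favour different conditions, use separate blocks for arbor tracing and spine counts. If tissue is scarce, comparing the two temperatures at 30 days in two more donors is the most useful reduced version.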